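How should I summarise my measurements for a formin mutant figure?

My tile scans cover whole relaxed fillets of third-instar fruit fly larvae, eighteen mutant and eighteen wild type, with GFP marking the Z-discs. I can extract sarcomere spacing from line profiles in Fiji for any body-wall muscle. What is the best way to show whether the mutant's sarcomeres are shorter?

The usual choice is to average everything by genotype, but sarcomeres lengthen with body size even among third instars, so a merely small mutant looks defective.

Instead, trace just VL3 from attachment to attachment. Plot spacing against that length per genotype, since findings vary across labs and yours need checking. Set one interval covered by both groups, say 400–500 µm, before testing. Graph one mean per animal from fibres inside it.

Also verify that neither stock carries Tubby, which shortens sarcomeres, and assess locomotion, because inactivity can lengthen them.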